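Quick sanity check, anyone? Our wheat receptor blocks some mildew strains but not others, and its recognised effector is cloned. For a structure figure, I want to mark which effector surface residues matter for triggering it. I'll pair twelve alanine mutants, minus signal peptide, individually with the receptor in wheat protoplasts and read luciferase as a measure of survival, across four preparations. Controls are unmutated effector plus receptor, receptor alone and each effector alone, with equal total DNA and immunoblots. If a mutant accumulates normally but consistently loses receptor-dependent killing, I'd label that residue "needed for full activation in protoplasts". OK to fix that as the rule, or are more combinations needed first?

Your useful signal is the gap between receptor alone and receptor plus unmutated effector. Plasmids enter transfected protoplasts in many copies, so most cells making luciferase should also make both partners, and effective recognition can lower the reading severalfold. Ordinary variation between transfections is more like tens of percent. With those reference points and four preparations, a consistent loss of killing should stand well clear of the noise, even across twelve mutants.

A mutant could look inactive because there is too little of it, but your rule already requires normal accumulation. Dying cells can make the active effector look scarce on a blot, and the samples with effector alone give you a comparison free of that distortion. Those same samples expose any toxicity or effect on luciferase that does not need the receptor. Equal total DNA takes care of differences in plasmid load, while removing the signal peptide keeps the effector inside the cell, where this kind of receptor meets it.

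The quantity most likely to be in excess is the effector itself, which may be far more abundant than during infection. A mutation that weakens recognition a fewfold could therefore still give complete killing. That risks missing modest contributors, but you are labelling only residues that show a defect, and a defect that persists despite plentiful protein is informative.

An alanine could also disturb the local fold without lowering abundance. That would matter if the figure claimed direct contact with the receptor, whereas being needed for full activation covers both making a contact and holding a surface in shape. Likewise, specifying protoplasts avoids any promise about which mildew strains would escape resistance in a leaf.

As for more combinations, twelve positions give 66 possible double mutants, over five times your present panel. They might uncover redundancy, and other receptor alleles might reveal specificity, but neither would overturn a reproducible defect in a single mutant with this receptor.

Fix the rule as you have worded it and run the combinations already listed.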